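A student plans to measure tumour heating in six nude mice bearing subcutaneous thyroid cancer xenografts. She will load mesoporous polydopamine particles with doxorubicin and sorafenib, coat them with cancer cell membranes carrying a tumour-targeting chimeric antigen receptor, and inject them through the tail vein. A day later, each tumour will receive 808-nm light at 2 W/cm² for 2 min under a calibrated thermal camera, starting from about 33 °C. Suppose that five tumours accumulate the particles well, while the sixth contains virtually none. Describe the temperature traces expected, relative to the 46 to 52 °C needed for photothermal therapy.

The sixth tumour's trace depends on how much light tissue absorbs without particles. Photothermal protocols like this were worked out largely on shallow tumours under pale mouse skin. They rely on water and haemoglobin absorbing weakly at 808 nm, on there being little melanin in the beam, and on the tumour lying close enough to the surface for the camera to follow it. Subcutaneous thyroid xenografts in the usual albino nude mice meet those conditions, while polydopamine absorbs strongly at this wavelength.

I would still consider heating by the laser alone, because 2 W/cm² is a substantial irradiance and blood absorbs some of it. To reach 46 °C, though, the empty tumour would need to gain 13 °C in two minutes. My rough estimate for unpigmented tissue is 3 to 8 °C. Dark skin or a markedly haemorrhagic tumour could add more, but nothing you describe suggests either. Background heating should therefore be visible without closing the gap, and only the rise above it should be credited to the particles.

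The camera also reads the skin surface, which can differ from the tumour interior by a few degrees. That matters for a borderline reading, but is unlikely to conceal the difference between well-loaded and empty tumours.

She should expect five traces that climb steeply from 33 °C over the first 30 to 60 seconds, then bend as heat loss increases, probably reaching about 46 to 52 °C by two minutes. The exact peaks will depend on loading and spot size, and a heavily loaded tumour could overshoot. The sixth should rise gently to roughly 36 to 41 °C and stay clearly below the therapeutic range. All six should cool towards baseline over the minutes after the laser is switched off.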